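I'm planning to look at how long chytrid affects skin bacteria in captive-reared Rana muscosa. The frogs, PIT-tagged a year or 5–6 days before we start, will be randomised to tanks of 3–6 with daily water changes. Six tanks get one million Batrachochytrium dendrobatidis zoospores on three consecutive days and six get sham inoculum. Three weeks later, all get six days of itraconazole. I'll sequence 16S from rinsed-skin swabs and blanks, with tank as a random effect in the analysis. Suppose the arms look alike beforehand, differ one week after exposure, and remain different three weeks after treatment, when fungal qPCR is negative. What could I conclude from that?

Your sequencing responds to the relative amounts of bacterial DNA on each swab, so it is worth asking what could separate the arms if the fungus had no lasting effect. Tank water, reagent contaminants and drift among tankmates all contribute to that signal. However, rinsing and blanks address the first two, and six randomised tanks per arm, analysed with tank as a random effect, address the third. Without a lasting effect, you would expect tanks to differ from one another without sorting by arm.

Recent PIT tagging could disturb skin bacteria or alter susceptibility through handling and wound healing. To create your result, though, it would have to be concentrated in one arm and produce a difference that was absent at baseline, appeared after exposure and lasted about seven weeks. That is unlikely for a small wound in randomised frogs. It might add noise or modify the size of the response, which you can check by including tagging group in the model.

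Itraconazole may also reshape the community, but both arms receive it, so a general drug effect cannot explain their separation. Previously infected skin might respond differently to treatment, but that would still be a consequence of exposure.

You could conclude that Bd exposure changed skin bacterial composition, and that the exposed frogs had not returned to the state of the treated controls three weeks after treatment, despite having no detectable fungus. Provided qPCR confirms that infection took hold beforehand, it is fair to call this an effect of infection that outlasts detectable infection. It would not show that the change is permanent or harmful, or distinguish slow skin recovery from a self-sustaining bacterial community.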